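In the gut-draining lymph nodes of a two-week-old mouse, one subset of immune cells, called Thetis cells, makes very little of its identifying marker. Count only marker-positive cells and nearly half the subset disappears. Any definition based on conspicuous members risks erasing the others.

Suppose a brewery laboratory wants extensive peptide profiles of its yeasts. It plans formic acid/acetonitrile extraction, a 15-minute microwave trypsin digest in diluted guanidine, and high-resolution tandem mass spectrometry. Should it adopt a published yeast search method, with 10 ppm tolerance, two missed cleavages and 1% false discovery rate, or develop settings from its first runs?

The published method also defines membership beforehand, so real cases outside its definition go uncounted. Its cleavage limit acts as the marker requirement, and incompletely cut peptides are the dim cells. Profiles could look much sparser than they are.

In bacteria prepared this way, heavily miscleaved peptides can predominate, and allowing five missed cleavages typically identifies about 2.4 times as many peptides. For yeast this is a suspicion, and one the narrow search cannot test. Use the first runs to settle it. Plot all fragmented precursor masses, remembering that conventional digests put roughly 85% below 3,000 Da. Allow about 6,000 Da, with suitable length and charge limits, and compare two through five missed cleavages at a constant false discovery rate. Extend the series if needed, and stop where gains flatten.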